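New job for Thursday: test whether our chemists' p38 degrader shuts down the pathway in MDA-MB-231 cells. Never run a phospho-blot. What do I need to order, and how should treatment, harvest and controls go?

Blot for p38 loss and reduced downstream phosphorylation after stimulation.

- Order antibodies to p38α, phospho-HSP27 Ser82, total HSP27 and vinculin, plus secondaries, anisomycin, RIPA, protease and phosphatase inhibitors, BSA, VX-745 and MLN4924.
- Seed six-well plates Tuesday. Give 10, 100 and 1,000 nM degrader Wednesday, for 24 hours. On Thursday, add anisomycin at 1 µg/mL for the final 30 minutes.
- Include DMSO with and without anisomycin, and one hour of 1 µM VX-745 pretreatment as your positive control.
- Rinse with cold PBS, lyse on ice in 100 µL with both inhibitors, spin and load 20 µg. Block in 5% BSA/TBST, using separate blots for phospho and total HSP27.

If p38 disappears, confirm the mechanism with your chemists' inactive analogue or, for cereblon or VHL degraders, rescue with 1 µM MLN4924.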